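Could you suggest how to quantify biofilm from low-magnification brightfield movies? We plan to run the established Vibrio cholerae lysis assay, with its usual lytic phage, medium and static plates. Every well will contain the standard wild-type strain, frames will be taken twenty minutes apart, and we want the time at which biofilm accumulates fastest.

Brightfield identifies biofilm only by its look, so first ask whether anything else in the well could share that look and swell the total. In this assay something can. Matrix-deficient mutants can form big aggregates after lysis, and a generous threshold credits them with biofilm they never made. Mutant comparisons therefore need calibrating against an infected matrix-null strain.

Your wells, however, hold only wild type, which does not form those aggregates under these conditions. The ordinary method will serve. Invert the images, correct the background, apply one fixed threshold and sum the intensity inside the mask. Plot that against time and find the steepest stretch.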